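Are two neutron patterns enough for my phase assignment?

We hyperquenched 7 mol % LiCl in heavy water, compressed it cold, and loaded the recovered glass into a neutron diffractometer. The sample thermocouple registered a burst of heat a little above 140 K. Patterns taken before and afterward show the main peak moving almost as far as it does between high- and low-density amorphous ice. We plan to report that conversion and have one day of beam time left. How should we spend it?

Spend it following the change, and book a calorimeter too. A salty glass can become mobile and shed its densification at about the temperature where water transforms. The end states then look water-like to neutrons, just as they do to X-rays.

The calorimetry matters most. Pressure-anneal the glass by warming it to 175 K at 1.9 GPa, decompressing at 140 K to 0.15 GPa, and quenching. Scan just beyond the first exotherm, avoiding crystallization, hold near 128 K for 30 minutes, cool and rescan.

A separate, lower glass transition in the first scan supports polyamorphism. If both scans instead share one large transition matching a concentrated solution, report continuous relaxation, which I would expect at your composition. Never judge from the rescan alone, because polyamorphic samples can also show a large step near 140 K there.

At the beamline, record patterns about every 2 K. Coexisting peaks support a transition, while drift over roughly 10 K favors relaxation. Broad, overlapping peaks can imitate drift, so the calorimetry must agree.

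Findings vary among laboratories, and deuteration shifts temperatures slightly, so test these criteria on your own pure and concentrated heavy-water references.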